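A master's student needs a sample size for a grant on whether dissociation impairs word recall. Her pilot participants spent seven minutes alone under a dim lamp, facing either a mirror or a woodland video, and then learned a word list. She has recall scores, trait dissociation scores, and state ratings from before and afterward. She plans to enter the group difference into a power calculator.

Pilot a control group that reads a factual article, with matched room, lighting, and duration, before fixing the sample size.

**Why not use the existing difference?** Watching woodland footage alone in dim light itself raises depersonalization/derealization in average and high dissociators, potentially shrinking the recall gap.

**How much could that matter?** If the gap were halved, the calculator would demand about four times as many participants.

**What should she verify?** Support for reading is thin, so she should check that readers' depersonalization/derealization stays steady across trait levels, scoring absorption separately because it may rise.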